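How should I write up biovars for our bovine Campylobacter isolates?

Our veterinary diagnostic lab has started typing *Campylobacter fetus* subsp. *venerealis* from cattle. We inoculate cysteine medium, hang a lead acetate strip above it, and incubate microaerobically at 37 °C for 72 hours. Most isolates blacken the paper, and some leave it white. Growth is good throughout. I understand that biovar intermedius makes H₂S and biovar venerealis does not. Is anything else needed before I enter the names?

Enter the white ones as pending. About a fifth of intermedius isolates are still negative at 72 hours, even with good growth. Most of these slow producers show by day five, so work as follows.

1. Confirm the subspecies by PCR, requiring both nahE and ISCfe1. Subspecies *fetus* usually makes H₂S too, and *C. hyointestinalis* can carry ISCfe1. Prefer primers for its ISC2 region, since the older 2007 primers are predicted to miss some strains. If you use those, retest nahE-positive, ISCfe1-negative isolates with ISC2. Tolerance of 1% glycine can mislabel either subspecies.
2. Incubate under your present conditions for five days in a sealed container. Include an uninoculated control, because contamination could mimic a late positive, and ideally known strains of both biovars.
3. Read at 72 hours and again at five days. Blackening at either reading means intermedius.
4. Test anything still white with the published L-cysteine transporter PCR. Intermedius gives 714 bp, while venerealis, whose transporter is partly deleted, gives 310 bp. This PCR can also replace the wait.
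5. Report the method and incubation time. Without PCR, a five-day negative is presumptive biovar venerealis. If PCR says intermedius despite a white strip, favour PCR and give both results.

Assuming no false positives, the chance that a negative is really intermedius is pm/(pm + 1 − p), where p is your local proportion of intermedius and m is the miss rate. With m at 0.2, that is about half when p is 0.85, but about 5% when p is 0.2.

Evidence for the later reading is thin, especially for true biovar venerealis, and does not cover other media or longer incubation. Compare your own paired readings with PCR to estimate p and m. Meanwhile, report the infection promptly, because both biovars cause bovine genital campylobacteriosis.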